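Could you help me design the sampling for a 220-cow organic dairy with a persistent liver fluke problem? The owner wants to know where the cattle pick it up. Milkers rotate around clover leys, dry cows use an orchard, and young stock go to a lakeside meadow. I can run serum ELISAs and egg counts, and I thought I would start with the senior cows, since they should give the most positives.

Senior cows may well be positive, but that won't locate the source. They can stay positive without evident transmission on their current pasture, probably because flukes from their heifer years survive untreated. Eggs show live flukes, but neither egg counts nor antibody levels alone date their arrival.

1. Write down where each age group has grazed, including heifer years and dry periods, and when it was treated.
2. Before turnout, find seronegative, untreated cows, including some that will use the orchard and some that won't. Enrol as many as possible, since a small group can miss light transmission. Test the young stock too.
3. Record movements and any fresh forage fed.
4. Retest the negatives about four weeks after housing, so antibodies have time to appear.

Newly positive cows show adult transmission, and implicate the leys if the orchard, fresh forage and other exposures are excluded. Newly positive young stock point to the lakeside.

If only heifers convert, first try concentrating treatment and grazing changes on them while you keep retesting negative cows. If cows convert too, extend control to them and their pastures.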